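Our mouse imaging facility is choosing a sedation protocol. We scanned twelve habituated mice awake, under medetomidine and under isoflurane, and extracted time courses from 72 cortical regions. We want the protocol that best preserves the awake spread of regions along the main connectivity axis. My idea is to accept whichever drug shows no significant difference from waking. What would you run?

A drug could pass that test simply because your analysis is insensitive. On coarse atlases, standard diffusion gradients, built with normalized angle similarity from the top 10% of connections, can leave real contraction undetected. Changing the kernel or keeping more connections may expose it.

Before comparing drugs, fix this scheme:

1. Designate cosine at 10% density as the main pipeline.
2. Run both cosine and normalized angle at 10%, 50% and 90%. Keep alpha at 0.5, because it is much less influential.
3. Verify that each affinity graph forms one connected piece. Otherwise, raise density for every mouse and condition, as fragments inflate the outcome.
4. Measure the first gradient's highest minus lowest score, and compare each drug with waking within each pipeline.
5. Tabulate all standardized paired effects with confidence intervals.

Favour a drug only if its intervals exclude a contraction you would care about across these pipelines. Support for the settings is slim and comes from macaques, so agreement within your own table matters more than any single cosine result.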